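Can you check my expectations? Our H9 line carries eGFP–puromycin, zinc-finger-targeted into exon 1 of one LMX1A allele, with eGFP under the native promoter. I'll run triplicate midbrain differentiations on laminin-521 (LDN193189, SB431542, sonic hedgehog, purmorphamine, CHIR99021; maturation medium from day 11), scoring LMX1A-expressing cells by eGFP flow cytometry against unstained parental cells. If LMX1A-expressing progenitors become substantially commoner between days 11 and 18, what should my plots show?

You should see a clearly larger eGFP-positive fraction at day 18 than at day 11 in all three differentiations, appearing as a growing shoulder or second peak beyond the parental gate.

A reporter can misrepresent its protein, but yours sits in the native locus and shares LMX1A's regulation, so substantial ectopic expression or silencing is unlikely. eGFP matures within hours and has a half-life of roughly a day, so it may briefly miss newly expressing cells or linger in those that have switched off. That lag could shift the exact percentages, but it is too short to hide a substantial rise over a week.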